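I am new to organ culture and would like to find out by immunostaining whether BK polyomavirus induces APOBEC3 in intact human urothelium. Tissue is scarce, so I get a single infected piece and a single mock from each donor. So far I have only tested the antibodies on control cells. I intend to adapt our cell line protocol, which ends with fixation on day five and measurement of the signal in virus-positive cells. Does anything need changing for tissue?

That protocol would probably tell you there is no induction, even in tissue that would have gone on to respond. Resting urothelium shows APOBEC3 when infection turns cytopathic and infected cells are expelled. Even two weeks in, it can be full of large T antigen and VP1 with barely any APOBEC3.

The main change is to fix both pieces at around day 21. Plenty of infected cells will remain. Verify the stage by finding inclusions, dissolving nuclei and VP1-positive cells leaving an otherwise intact surface.

Change your scoring too, because most responding cells lack viral proteins. Co-stain APOBEC3 with a viral marker at several levels, since the signal is patchy. Compare infected cells, adjacent virus-negative cells and distant cells separately with the mock.

Three weeks is a working point with modest support, and donor, dose or strain may shift it. Go later next time if you see viral proteins without extrusion or APOBEC3 and the mocks are healthy. Go earlier if the epithelium is destroyed. Only trust a negative with late-stage foci and a working positive control.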